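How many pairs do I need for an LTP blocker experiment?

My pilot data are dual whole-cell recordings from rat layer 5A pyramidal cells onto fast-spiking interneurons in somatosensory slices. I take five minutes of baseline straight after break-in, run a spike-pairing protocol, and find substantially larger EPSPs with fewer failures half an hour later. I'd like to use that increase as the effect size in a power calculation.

First establish that there is LTP to block. Presynaptic dialysis alone appears to boost release here, nearly doubling EPSPs in 20–30 minutes, so your pilot may mostly reflect drift.

Repeat it with 30 minutes of pyramidal dialysis followed by 50–100 flat baseline sweeps, and interleave controls without pairing. Because waiting can also wash out LTP, run unpaired controls on your original schedule too. Calculate power from the difference between pairing and time-matched controls. If controls grow, replace one partner at a time to see which fresh cell restarts the growth.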